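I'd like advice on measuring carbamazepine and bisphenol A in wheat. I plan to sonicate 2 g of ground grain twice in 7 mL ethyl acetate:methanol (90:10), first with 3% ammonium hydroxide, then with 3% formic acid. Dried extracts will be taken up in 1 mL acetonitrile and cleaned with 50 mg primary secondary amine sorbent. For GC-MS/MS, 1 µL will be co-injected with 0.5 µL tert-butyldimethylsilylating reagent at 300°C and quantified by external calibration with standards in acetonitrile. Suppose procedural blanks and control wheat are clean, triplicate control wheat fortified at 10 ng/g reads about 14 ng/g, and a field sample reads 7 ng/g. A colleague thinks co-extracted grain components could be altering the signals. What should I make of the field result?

Your colleague is probably right. Fortified wheat reads 140% of what you added, yet clean blanks and controls argue against contamination, and extraction losses would push readings down. Grain co-extractives can shield active sites in the hot inlet or alter derivatization, giving more signal than the same amount in acetonitrile. The field sample should share that bias.

Dividing by 1.4 gives roughly 5 ng/g, assuming the bias is similar at that level. Confirm this for each analyte using standards prepared in control wheat extract, ideally with isotope-labelled internal standards, and recheck recovery.

Treat the detection as real but 7 ng/g as a likely overestimate, and requantify before reporting it.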